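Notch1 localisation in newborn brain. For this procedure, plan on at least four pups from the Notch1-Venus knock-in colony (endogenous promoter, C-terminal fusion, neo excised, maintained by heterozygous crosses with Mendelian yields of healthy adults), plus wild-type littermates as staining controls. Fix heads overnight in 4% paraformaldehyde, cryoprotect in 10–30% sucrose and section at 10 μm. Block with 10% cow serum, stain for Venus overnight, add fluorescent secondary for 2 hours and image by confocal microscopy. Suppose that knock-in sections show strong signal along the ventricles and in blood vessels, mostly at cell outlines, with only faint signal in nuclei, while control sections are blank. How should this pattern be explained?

Let's draw the receptor first. Venus sits on the cytoplasmic tail, so it marks both intact Notch1 and the intracellular domain released by cleavage. The intact receptor forms a large pool at the membrane and in trafficking vesicles. Only a fraction is cleaved at any moment, and that fragment is quickly degraded after reaching the nucleus.

Now we can ask what differs between knock-in and control sections besides the epitope. Autofluorescence from blood and secondary antibody binding to vascular immunoglobulin could both outline vessels. But littermates share the tissue, fixation and reagents, so those backgrounds should be the same in both, and the controls are blank. We can therefore attribute the signal, including the faint nuclear part if it exceeds control levels, to Venus.

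What that comparison cannot cancel is the tag itself, since we are using tagged Notch1 to stand for normal Notch1. Venus lies near the PEST degradation region and could alter turnover or trafficking. To create this pattern artificially, though, it would have to strand much of the receptor or largely prevent its nuclear entry. Loss of Notch1 signalling kills embryos, and these heterozygous crosses give Mendelian yields of healthy adults, including homozygotes that rely entirely on the fusion. The endogenous promoter and removal of neo also make misplaced expression unlikely. A subtle change in half-life remains possible, but it would not change which cells are labelled or where most of the protein sits.

We should read this as the normal distribution of Notch1, which is abundant in ventricular zone progenitors and vascular cells, especially endothelium, and is mostly membrane-associated. The faint nuclear signal fits a small, short-lived pool of cleaved intracellular domain. That is what we expect even in actively signalling cells, so weak nuclei imply neither an inactive pathway nor a defective fusion.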